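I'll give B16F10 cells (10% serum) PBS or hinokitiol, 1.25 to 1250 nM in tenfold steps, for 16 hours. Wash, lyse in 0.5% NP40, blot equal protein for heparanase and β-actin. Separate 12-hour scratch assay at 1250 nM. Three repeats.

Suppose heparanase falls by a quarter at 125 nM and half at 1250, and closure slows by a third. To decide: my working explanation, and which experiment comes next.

The blot measures detergent-soluble heparanase in cells that remain attached, while the scratch measures the combined result of movement, division and survival.

General toxicity could lower both signals, since hinokitiol binds and transports metals and can kill cells. However, 1250 nM is only 1.25 µM, and substantial killing generally takes several to tens of micromolar, often over longer exposures. Washing removes detached cells, and equal protein loading corrects for cell number, so death alone would not readily halve heparanase against steady actin. Injury sufficient to explain both results should also show as rounding or detachment in the scratch images. It is an unlikely explanation here.

Slower division could contribute to delayed closure because B16F10 cells grow quickly in serum. To explain the whole effect, though, division would have to supply a third of closure within 12 hours and stop almost immediately, which is unlikely at this dose. Cellular heparanase could also fall through increased secretion, since the medium is discarded. Nothing here particularly favours that route, but the blot alone does not establish reduced synthesis.

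The remaining question is causation. If heparanase played no part in movement, hinokitiol could still produce both results through separate effects, and restoring heparanase would then leave closure slow.

The best working explanation is that hinokitiol lowers cellular heparanase in a dose-dependent way and slows migration at sublethal concentrations, with heparanase loss a plausible but unproven cause. The next experiment should be a rescue, comparing empty-vector and heparanase-expressing cells with PBS or 1250 nM hinokitiol in the same scratch assay. A blot should confirm restoration, and a parallel viable-cell count can cheaply confirm survival and growth. A clearly smaller drug effect after restoration would support mediation by heparanase and justify examining upstream regulators such as ERK and Akt. Persistent slowing by a third would point to another route.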